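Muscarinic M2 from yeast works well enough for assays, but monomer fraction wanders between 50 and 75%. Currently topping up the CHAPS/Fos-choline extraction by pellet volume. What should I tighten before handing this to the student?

Tighten the detergent-to-protein ratio first, because pellet volume varies with packing and lysis, and excess Fos-choline can unfold M2.

1. Measure washed membranes by BCA and extract at a fixed protein concentration, say 5 mg/ml, with fixed final detergent percentages.
2. Titrate Fos-choline once on a single batch, including none, and choose by monomer yield and radioligand binding. CHAPS-rich mixtures can leave oligomers, so also try 0.1% CHAPS with 0.25% Fos-choline-14, then 0.1% of each for columns. M2 may differ, so check binding in the monomer fraction.
3. Fix extraction time, starting with two hours at 4 °C, and standardise induction, harvest and the concentration loaded onto SEC.
4. Include 10 µM atropine if your assays allow for thorough washout.

Have the student run two preps from aliquots of one frozen membrane batch, aiming for at least 70% monomer. If those agree but new batches wander, look at the cultures. If they disagree, check handling, then try 1% DDM with 0.2% CHS.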